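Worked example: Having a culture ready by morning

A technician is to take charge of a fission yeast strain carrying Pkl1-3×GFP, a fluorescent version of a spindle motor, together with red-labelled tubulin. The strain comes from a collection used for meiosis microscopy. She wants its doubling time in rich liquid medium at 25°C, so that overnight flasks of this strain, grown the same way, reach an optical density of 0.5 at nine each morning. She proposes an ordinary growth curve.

A growth curve is the right measurement. This fusion does cause trouble when healthy growth is taken as evidence of healthy meiotic spindles. In fission yeast it extends metaphase of the first meiotic division and reduces spindle length at that stage, although growth looks normal. Anyone measuring those spindles must compare tagged and untagged cells in each phase.

Here the quantity wanted is growth itself, and it will be applied to the same strain under the same conditions. Nothing is being inferred about meiosis. The procedure is therefore the standard one.

1. Inoculate a starter from a fresh colony into rich medium, and shake it at 25°C until it is growing exponentially.
2. Dilute it into three flasks of the same medium, at an optical density at 600 nm of about 0.1.
3. Read each flask hourly against a medium blank for two to three doublings. Mix before sampling, and dilute any sample that exceeds the instrument's linear range, multiplying back by the dilution factor.
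4. Plot the natural logarithm of optical density against time. Fit a line to the straight portion, leaving out any initial lag or final slowing. This choice matters most, since including either makes growth seem slower than it is.
5. Calculate the doubling time as g = ln(2)/slope, and average the three values.
6. For an incubation lasting t hours, set the starting density to the target density divided by 2^(t/g).

For example, if g were 4 hours and the flask were to grow for 16 hours, it would double four times. The starting density would be 0.5/16, or about 0.03. An exponentially growing starter avoids a lag that would upset this schedule.

The technician should run her growth curve as proposed and set her evening dilutions from it.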